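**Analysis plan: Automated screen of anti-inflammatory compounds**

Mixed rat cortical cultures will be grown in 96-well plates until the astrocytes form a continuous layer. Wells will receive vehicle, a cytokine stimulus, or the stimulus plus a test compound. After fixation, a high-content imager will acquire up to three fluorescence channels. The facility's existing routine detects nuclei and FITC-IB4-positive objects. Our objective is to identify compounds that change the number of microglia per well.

The standard routine would treat lectin-positive objects as the whole population, but it can miss ramified microglia, whose signal approaches that of the astrocytes. Vehicle wells would probably be undercounted, and a compound that preserves branching could appear to deplete cells. Relaxing the threshold would segment background as well.

All wells will therefore also receive anti-Iba1 with a Cy5 secondary, titrated until thin processes are visible in vehicle wells. The imager will sample at least ten random sites per well with constant settings.

The primary outcome will be nuclei within Iba1-positive bodies per square millimeter. The secondary outcome will be round, IB4-bright, Iba1-positive cells divided by all Iba1-positive cells. Size and intensity gates will be calibrated on coded, manually scored images and then locked. Comparisons will use sister wells stained together, and claims about activation will require MHC II or IL-6 measurements.

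Because only qualitative evidence supports the lectin undercount, we will score vehicle wells by lectin alone and report the proportion of Iba1-positive cells detected for each morphology.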